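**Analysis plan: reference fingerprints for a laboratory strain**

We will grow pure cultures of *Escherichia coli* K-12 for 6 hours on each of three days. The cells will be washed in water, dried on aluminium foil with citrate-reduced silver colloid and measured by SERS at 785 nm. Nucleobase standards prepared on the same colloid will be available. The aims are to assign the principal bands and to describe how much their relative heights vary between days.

Spectra of this kind arise from molecules that lie on or very near the silver in the dried deposit. For washed bacteria, the main bands usually come from nucleobases and related metabolites. That reading can fail in a pyocyanin producer such as *Pseudomonas aeruginosa*, where the pigment can dominate at a 6-hour harvest despite washing. Our cultures contain only *E. coli*, which makes no pyocyanin, so the ordinary assignment applies and the work will proceed as follows.

1. We will start each culture at OD 0.15, harvest at the planned 6 hours and adjust to OD 0.3. This keeps age and cell density alike across the three days.
2. We will spin 1 mL at 9,000 × g for 3 minutes and wash the cells three times in water, because residual medium gives bands that resemble bacterial ones.
3. Each pellet will be mixed with 80 µL of colloid. Within 10 minutes, we will spot 10 µL drops on the foil and leave them to air dry for 90–180 minutes.
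4. We will record several positions on each dried ring with a spot about 60 µm wide, keeping laser power and exposure constant.
5. All spectra will receive the same baseline correction and normalisation. We will average the positions to obtain one spectrum per culture, since the culture is the independent replicate.
6. We will compare the whole pattern with the nucleobase standards, including the guanine-related band near 663 cm⁻¹, the adenine-related band near 735 cm⁻¹ and the uracil-related band near 799 cm⁻¹, wherever these are present.
7. For each assigned band, we will tabulate its position and normalised height on each day, with the mean and range.

The report will present the mean spectrum, with its nucleobase assignments and day-to-day spread, as the reference fingerprint of this strain at 6 hours.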